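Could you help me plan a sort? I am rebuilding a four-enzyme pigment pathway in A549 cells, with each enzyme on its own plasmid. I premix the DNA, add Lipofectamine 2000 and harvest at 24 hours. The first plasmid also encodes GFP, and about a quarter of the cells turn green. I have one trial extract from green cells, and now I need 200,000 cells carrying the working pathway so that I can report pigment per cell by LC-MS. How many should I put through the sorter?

Change the labeling before you book the sorter, because many of your green cells probably lack an enzyme. Lipofection delivers thousands of plasmid copies per cell, but uptake does not guarantee expression. With four plasmids, perhaps only a third of expressing cells detectably express them all.

1. Give each plasmid a distinguishable reporter, avoiding channels where the pigment fluoresces. If you run out of channels, combine enzymes onto fewer plasmids.
2. Transfect each plasmid alone for compensation or unmixing.
3. Prepare four controls, each omitting one plasmid, and use each to set the missing reporter's threshold.
4. Gate live singlets, then cells above all four thresholds. Record the any-positive and all-positive fractions separately.
5. Pilot fixed total DNA against a full dose of each plasmid, comparing all-positive yield, geometric mean intensity and toxicity. Expect extra DNA to add toxicity without rescuing co-expression.
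6. Divide 200,000 by the all-positive fraction. If that fraction is 10%, you need two million live singlets, plus an allowance for sorting losses.
7. Reanalyze the sorted cells for purity, and compare pigment in all-positive, partial and negative populations. Whole-cell plasmid qPCR cannot confirm co-expression.

For your existing extract, estimate the complete fraction as the GFP-positive fraction × c / [c + q(1−c)]. Here c is the all-positive share of expressing cells, and q is the share of partial cells showing GFP, which lies between 1/4 and 3/4 if the plasmids behave alike. With c near a third, roughly 40-65% of green cells are complete, so counting them all would understate pigment per complete cell about 1.5- to 2.5-fold.

Label that range as a derived estimate. It rests on limited evidence from one cell line and one reagent, so use your pilot to measure c. More efficient transfection may raise it, while dim reporters can make complete cells look partial.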